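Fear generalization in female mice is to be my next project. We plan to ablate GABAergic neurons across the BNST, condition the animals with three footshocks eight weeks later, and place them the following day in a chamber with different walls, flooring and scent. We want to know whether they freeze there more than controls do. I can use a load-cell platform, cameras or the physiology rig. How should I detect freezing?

A platform and a camera both report absent movement, whatever its origin. That matters after any lasting removal of inhibition, because the networks left behind may become epileptic, and seizures and their aftermath can both stop an animal moving.

In males, this ablation can lead to epilepsy within one to two months, probably by freeing the posterior basolateral amygdala from feedback inhibition. New environments appear to invite seizures, and our second chamber is deliberately new. I can't assume that females share the risk, or that they escape it. If they share it, I could count ictal or postictal stillness as generalized fear, and agreement between platform and camera would falsely reassure me.

I'll therefore use the physiology rig with a synchronized camera, recording EEG from ablated and control females over several home-cage days, the transfers and the generalization test itself. With thresholds set from baseline and control traces, I'll inspect every freezing bout for spikes or for big discharges followed by a flat stretch. I'll give seizure incidence alongside two freezing scores, one complete and one omitting each seizure until the EEG recovers.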